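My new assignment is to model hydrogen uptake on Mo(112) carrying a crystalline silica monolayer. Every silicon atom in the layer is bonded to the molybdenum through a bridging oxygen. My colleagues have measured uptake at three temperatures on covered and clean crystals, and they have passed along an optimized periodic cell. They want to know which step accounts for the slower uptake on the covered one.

The main job is to calculate one continuous path from gas-phase hydrogen, through a silica ring, to dissociated atoms on the metal. Endpoint energies alone would miss the entry barrier, which could explain the whole slowdown.

Does the film need special handling? A weakly bound sheet can slide to an unknown position and change the barriers, and then I would need both a laterally pinned series and a fully relaxed one. But this layer is bonded to the metal at every silicon. Those bonds establish its registry, so one ordinary relaxed series will do.

First, I'll build all the states from the supplied cell at the hydrogen coverage relevant to the measurements. I'll fix the bottom metal layers and relax the upper layers, the silica and the hydrogen.

Second, I'll run nudged elastic band calculations for entry, dissociation and diffusion away from the landing site. For adsorption and desorption, the highest point along the path will be my transition state. Vibrational frequencies will let me check the saddle points and obtain free energy corrections.

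Third, I'll repeat the surface steps on clean Mo(112) with the same settings, so that I have a consistent reference.

Fourth, I'll turn the barriers into rate constants through k = (k_BT/h) exp(−ΔG‡/k_BT), with the appropriate site area and pressure factors for adsorption. Then I'll solve for uptake against time on both surfaces at the three experimental temperatures.

Fifth, I'll vary one step at a time, scaling its forward and reverse constants equally to preserve equilibrium. The step that moves the uptake curve most is my leading explanation.

Finally, I'll compare the predicted rates and apparent activation energies with the measured ones. Absolute DFT rates are uncertain, so I'll also check the ratio of covered to clean uptake and state any scaling needed to match the data.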